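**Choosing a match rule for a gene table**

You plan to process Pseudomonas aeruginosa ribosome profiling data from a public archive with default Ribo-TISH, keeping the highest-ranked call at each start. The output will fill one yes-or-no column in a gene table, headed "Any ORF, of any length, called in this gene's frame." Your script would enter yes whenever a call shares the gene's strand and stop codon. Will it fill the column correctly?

**Diagnosis:** Yes, it will. Trouble with stop matching arises when a match is taken to mean that a gene was recovered. With these settings, Ribo-TISH often calls short nested fragments in P. aeruginosa, and those in frame end at the gene's own stop. A recovery claim would need the call and the gene to cover at least 70% of each other.

Your column asks only whether anything was called in the gene's frame. A short in-frame fragment is a correct yes, whatever led the program to report it. Imposing a length requirement would turn correct entries into false negatives.

**Action:**

1. Make sure that calls and genes use the same assembly and numbering, and agree on whether the stop codon is included.
2. Match them on contig, strand and stop position, remembering that a minus-strand gene stops at its lower coordinate.
3. Enter yes once for each gene with one or more matches, and no for the rest.

Keep the column heading as written and run the script as planned.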